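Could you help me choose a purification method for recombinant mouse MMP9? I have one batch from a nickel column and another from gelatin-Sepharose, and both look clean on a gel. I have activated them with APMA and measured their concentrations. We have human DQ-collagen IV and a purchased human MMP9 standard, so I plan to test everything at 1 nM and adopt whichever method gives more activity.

The natural first move is to score each batch against the human standard on collagen IV, since it is the textbook substrate. However, that could make two good purifications look like failures. Your standard should give a rising signal, but 1 nM mouse MMP9 reportedly leaves human collagen IV at background even when the enzyme is active.

Base your choice on a sensitive quenched MMP peptide, which enzymes from both species cleave. Use it at 20 µM, starting near 0.15 nM for your batches and 0.06 nM for the standard. These are only convenient working concentrations. Dilute each enzyme to find where the initial rate tracks concentration, and calculate (sample slope − blank slope) / enzyme concentration. Favor the method that gives the higher value.

The collagen limitation is sparsely documented, so spare a few wells to test it, with DQ-gelatin alongside. If your standard digests the collagen and a batch digests only gelatin and peptide, that batch is active. If it fails on those too, revisit its activation and purification.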